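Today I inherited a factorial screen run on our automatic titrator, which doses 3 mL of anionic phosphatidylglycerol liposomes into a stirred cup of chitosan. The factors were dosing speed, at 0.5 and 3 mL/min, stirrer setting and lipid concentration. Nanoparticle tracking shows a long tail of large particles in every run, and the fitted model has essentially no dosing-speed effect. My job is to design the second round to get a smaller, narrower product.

Normally I would drop the inactive factor, but a flat coefficient only describes the range screened. Volume over rate gives dosing times of six minutes and one minute. Either leaves time for chitosan to turn early vesicles positive, and those probably grab the negative newcomers. Both levels could be equally aggregated.

So round two needs a much wider range. I will replicate 3 mL/min, 15 mL/min and a single rapid syringe injection, bypassing the burette where necessary. The cup will hold excess chitosan under vigorous stirring. I will compare diameter and distribution width with uncoated vesicles and take the smallest, narrowest repeatable product. Speed leaves the model only if injection is no better. I am borrowing this idea from one Eudragit formulation, so chitosan needs its own check.

Should the tail survive, I will halve and double the chitosan with other settings fixed. Sparse chitosan lets vesicles aggregate, while plenty can raise size and polydispersity, at least with slow dosing. Electron microscopy will show whether the winner still contains clusters.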